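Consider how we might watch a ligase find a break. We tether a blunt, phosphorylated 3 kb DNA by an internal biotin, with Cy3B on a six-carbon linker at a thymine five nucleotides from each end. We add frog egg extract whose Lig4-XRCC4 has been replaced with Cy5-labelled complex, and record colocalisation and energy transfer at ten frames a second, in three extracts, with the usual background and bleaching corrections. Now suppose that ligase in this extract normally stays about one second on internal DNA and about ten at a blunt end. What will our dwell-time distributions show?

Let's draw what we can distinguish. Ligase anywhere on the tether colocalises, but only ligase within several nanometres of an end gives energy transfer. Our two lifetimes span about ten and a hundred frames, so both are resolvable.

What separates our ends from normal ones? The dye lies within the ligase's footprint and is absent from internal sites, so any interference wouldn't cancel. But merging the populations would take a severalfold to tenfold destabilisation. A flexible linker on thymine projects from the major groove, while ligase mainly grips the backbone and minor groove, so we expect a modest effect at most.

End-bound Cy5 also receives extra excitation through transfer, which a bleaching calibration using direct excitation would miss. With ordinary photoprotection, lifetimes of roughly a minute or more leave that error small.

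Finally, extract can join these ends. That progressively reduces the supply of end visits, but leaves those before joining informative, so we favour early recording.

We should therefore see two components: roughly one second, mostly without transfer, and roughly ten seconds, with transfer. Pooled on a semilog survival plot, they give a steep drop followed by a shallow tail, with weights set by the arrival rates.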